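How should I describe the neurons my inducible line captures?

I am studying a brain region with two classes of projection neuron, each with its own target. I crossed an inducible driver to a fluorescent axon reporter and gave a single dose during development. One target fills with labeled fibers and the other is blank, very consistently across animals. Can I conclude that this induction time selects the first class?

You can only exclude the second class if you know that your reporter can display it. A blank target could mean that its input neurons never recombined, or that they recombined and express too little reporter for you to see their axons. Both explanations predict consistency across animals, because every animal carries the same reporter.

Work through the following, giving priority to the positive control and the second tracing line.

First, establish which cells recombine. Use a broadly expressed, directly Cre-dependent nuclear reporter across several induction times, and identify both classes in the source region.

Second, test each tracing reporter at the time when the missing class is most abundantly tagged. If its axons are undetectable even then, that reporter cannot tell you whether the class was captured at your original time.

Third, repeat your original experiment with a tracing reporter at a different locus. Hold driver, dose and timing constant so that differences can be attributed to the reporter.

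Fourth, compare counts of each class across reporters. Use both density (labeled cells / layer length) and composition (class count / all labeled cells), since a small, densely labeled structure may contribute little to the total. The new reporter can have biases too. For example, bright membrane labeling may make faint cell bodies hard to count.

Fifth, trust patterns on which the reporters agree. Where only one shows a projection, accept it if you can trace it to labeled source neurons, and treat the other's blank as a likely detection failure. Check that the fibers do not belong to labeled neurons within the target itself.

Your restricted pattern may well be real, and extra crosses matter less if the reporter is already validated in the second class. There is no general correction factor to substitute for that validation. With one unvalidated line, report that axons were detected in the first target with that reporter and that other populations may also have been tagged.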